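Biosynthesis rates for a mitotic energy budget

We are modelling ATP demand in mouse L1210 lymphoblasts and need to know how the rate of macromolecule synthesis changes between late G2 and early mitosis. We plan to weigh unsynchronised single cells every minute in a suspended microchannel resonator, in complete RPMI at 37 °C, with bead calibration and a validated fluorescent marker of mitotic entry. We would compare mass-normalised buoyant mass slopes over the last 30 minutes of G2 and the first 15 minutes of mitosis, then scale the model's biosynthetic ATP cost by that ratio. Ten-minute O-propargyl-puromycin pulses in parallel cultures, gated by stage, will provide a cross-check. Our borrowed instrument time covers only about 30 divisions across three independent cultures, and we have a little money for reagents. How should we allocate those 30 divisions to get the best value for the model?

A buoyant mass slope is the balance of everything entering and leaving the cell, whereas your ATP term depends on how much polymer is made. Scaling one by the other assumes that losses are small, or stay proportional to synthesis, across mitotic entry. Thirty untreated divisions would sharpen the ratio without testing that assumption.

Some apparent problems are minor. Beads cover calibration and the marker covers timing, while losses can remain a stated assumption, since we have no particular reason to expect a burst of export. But does anything besides polymer enter during your window? Cells swell at mitotic entry, and although the water is almost neutrally buoyant, the solutes that draw it in are not. With a doubling time near ten hours, a cell gains under 2% in 15 minutes, so a net extra 0.3% would inflate the slope by about a sixth. Agreement with puromycin would not exclude that, because translation and solute uptake could rise together.

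I would weigh five vehicle divisions and five with swelling inhibited from each culture, using the sodium/proton exchange inhibitor EIPA and comparing each cell with its own G2 slope. Confirm by sizing cells that your dose suppresses swelling while sparing G2 growth, and include it in the puromycin pulses to check that translation is unchanged. If both hold, scale the ATP cost by the inhibited ratio and treat any excess in vehicle as associated with swelling.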